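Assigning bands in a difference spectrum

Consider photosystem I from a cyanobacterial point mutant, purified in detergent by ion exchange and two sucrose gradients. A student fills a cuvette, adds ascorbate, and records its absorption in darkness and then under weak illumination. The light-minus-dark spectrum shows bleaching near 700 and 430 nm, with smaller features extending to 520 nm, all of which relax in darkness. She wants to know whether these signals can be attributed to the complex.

Features at 350–520 nm need caution when the subtracted spectra come from separate preparations, such as a mutant and its wild type. Each may retain a different amount of loose carotenoid even after two gradients, and the imbalance resembles a change in integral pigment. Such comparisons call for another gentle gradient on both samples to see which features persist.

Here, however, both spectra come from the same filling of one cuvette. Whatever loose carotenoid it holds is present equally in both readings and cancels. An additional gradient is unnecessary, and direct subtraction is appropriate.

Calculate ΔA(λ) = A(light) − A(dark). Do not normalize the two spectra separately, because concentration and path length are identical and the bleaching is part of the signal. Shield the detector from the illuminating light, check that the dark baseline recovers, and average several cycles if needed.

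The student can attribute the reversible spectrum to light-induced changes in the complex. Its bleaching bands near 700 and 430 nm are the familiar signature of oxidation of the electron donor P700.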